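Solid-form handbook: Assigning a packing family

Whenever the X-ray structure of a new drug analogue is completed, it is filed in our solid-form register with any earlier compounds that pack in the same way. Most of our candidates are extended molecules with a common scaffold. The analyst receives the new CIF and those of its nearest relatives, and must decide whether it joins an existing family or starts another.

Admission to a family requires isostructurality, shown by passing both step 2 and step 4.

1. Compare corresponding scaffold atoms in XPac, initially at default tolerances. This locates the periodic arrangements, or constructs, that two crystals share.

2. Verify that any 3-D construct takes in every molecule. Alternate molecules can form such a construct by themselves while the intervening half differ. Neither a low dissimilarity index nor a solvent-free structure excludes this.

3. Run Mercury's Crystal Packing Similarity with molecular differences allowed and starting tolerances of 20% on distances and 20° on angles. Use at least 20 molecules, rising to 30 for very long or flat candidates where practicable. A cluster reveals neighbours that XPac skipped, but the default of 15 may sample just one double layer and conceal different stacking.

4. Display the overlay and confirm that it crosses into the next double layer with every molecule matched. Enlarge it if it falls short, since the suggested sizes are rules of thumb. Review marginal mismatches, which may reflect unsuitable tolerances.

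5. Log the matched count with the root-mean-square deviation (RMSD). The RMSD covers only successful matches, so it can look excellent for an incomplete overlay.

6. Transform the cells to a common setting and account for any doubled axis, because it may signal an alternation present in only one crystal.

7. Word the entry to fit the evidence. When both tests pass, enter "isostructural" with the dissimilarity index, count, RMSD, atoms and tolerances, so that others can repeat the work. With XPac evidence alone, enter "shared 3-D construct". When the results conflict, identify the common subset or layer and describe the remaining differences.

8. Repeat for the other family members. Comparisons are pairwise, and a chain of shared layers may involve a different layer at each link. Never assign a family from substituent resemblance, since even a chloro-to-methyl change can alter packing.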